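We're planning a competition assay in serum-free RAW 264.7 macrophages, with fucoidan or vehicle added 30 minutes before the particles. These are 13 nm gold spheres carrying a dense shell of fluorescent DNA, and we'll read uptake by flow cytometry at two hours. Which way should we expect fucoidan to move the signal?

With any blocker, I ask whether a second action could outweigh the intended one. In dendrites, blocking one calcium channel can prolong the voltage spike and let more calcium in overall. Fucoidan has its own unexplained reversal: at saturating doses in these cells, it raises uptake of protein-free PEG polymersomes.

A net rise requires the added uptake to exceed what competition removes. Your particles also lack protein, but a dense DNA shell binds scavenger receptors directly, and that is a major way in for such particles. They are an established case in which fucoidan competition reduces uptake.

Expect a fall, and run the assay as planned. Subtract cell-only background and report median fluorescence with fucoidan relative to vehicle.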